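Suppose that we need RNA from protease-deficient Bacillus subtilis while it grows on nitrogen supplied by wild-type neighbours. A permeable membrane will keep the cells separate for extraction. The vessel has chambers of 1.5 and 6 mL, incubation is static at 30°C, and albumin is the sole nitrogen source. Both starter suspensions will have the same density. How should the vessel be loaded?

Loading fixes the balance between cells that release a nutrient and cells that merely withdraw it. Too much withdrawal can halt both groups, probably because the enzyme makers cannot recover enough to reproduce.

It is tempting to give the mutant the larger chamber to obtain more RNA. Doing so risks a profile of starvation and sporulation being read as the response to cross-feeding.

Calculate the non-producer fraction as mutant density times volume, divided by the total cells in both chambers. Mutant in 6 mL gives 0.8, at which neither strain may grow measurably. Mutant in 1.5 mL gives 0.2, at which both should thrive. We therefore put it in the small chamber and pool vessels if necessary. Other laboratories find that some organisms' mixtures recover or even gain, so we first check several ratios and albumin levels in this layout, following each to plateau over nine days or more, and then harvest within the growth phase.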